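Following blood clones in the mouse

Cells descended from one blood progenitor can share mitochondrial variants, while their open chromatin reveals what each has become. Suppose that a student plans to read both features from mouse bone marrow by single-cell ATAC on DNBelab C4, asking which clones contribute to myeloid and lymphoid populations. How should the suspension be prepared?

Clone assignment needs ample mitochondrial coverage, which makes the fixative important. Borrowing formaldehyde from the 10x protocol is tempting, but on C4 it can yield severalfold smaller mitochondrial shares than methanol in cell lines. Although that gap is unconfirmed in primary cells, methanol works on marrow, where roughly half the fragments will be mitochondrial. The student should therefore fix in 1 mL of precooled absolute methanol for 10 minutes on ice, wash with cold PBS, permeabilize in buffer containing 0.1% NP-40, and wash again before making the C4 libraries.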